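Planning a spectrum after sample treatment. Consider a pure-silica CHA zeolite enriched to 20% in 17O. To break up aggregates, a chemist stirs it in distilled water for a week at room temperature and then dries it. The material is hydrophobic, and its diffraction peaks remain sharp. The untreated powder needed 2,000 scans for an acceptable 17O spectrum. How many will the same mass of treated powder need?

Repeating 2,000 scans assumes that the label survived. However, water exchanges oxygen with even hydrophobic frameworks lacking detectable silanols, and because the bonds re-form, diffraction cannot reveal the loss. If a fraction f exchanges, the signal falls to 1 − f and the required scans increase by 1/(1 − f)². Expect stirred CHA to lose up to about half its label, requiring roughly 8,000 scans. This estimate is inferred from uptake, so check the dried powder's short-flip-angle 17O intensity per milligram against a known standard. Keep any remaining labelled stock dry.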